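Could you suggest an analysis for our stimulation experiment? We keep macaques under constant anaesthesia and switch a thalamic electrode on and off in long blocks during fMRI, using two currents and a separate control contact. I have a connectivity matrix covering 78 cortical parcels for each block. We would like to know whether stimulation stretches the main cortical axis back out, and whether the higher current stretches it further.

The standard diffusion embedding, with normalized angle at 10% density, can miss re-expansion with parcels this large, making an effective current look ineffective. Prespecify cosine at 10% as your main analysis, then run normalized angle at 10%, 50% and 90%. Hold alpha at 0.5, as it has little influence. Should any affinity graph disconnect, increase density for all blocks. Compare on and off ranges within each pipeline and publish every effect size. The evidence behind this is modest, so check that directions agree and your control contact shows no expansion.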